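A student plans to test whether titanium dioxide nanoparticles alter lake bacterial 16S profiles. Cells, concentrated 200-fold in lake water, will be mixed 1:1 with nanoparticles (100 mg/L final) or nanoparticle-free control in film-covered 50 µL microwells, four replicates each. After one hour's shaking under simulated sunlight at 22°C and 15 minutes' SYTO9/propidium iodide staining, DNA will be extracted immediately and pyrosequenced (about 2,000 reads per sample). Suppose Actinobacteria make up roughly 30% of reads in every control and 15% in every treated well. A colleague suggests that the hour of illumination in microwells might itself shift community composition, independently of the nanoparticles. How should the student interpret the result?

It helps to follow the actinobacterial DNA from the lake to the reads. Concentration may lose some of the smallest cells, but both arms come from the same concentrate. The cells then share the same wells, film, light, temperature and stains. Your colleague is right that illumination could shift the community from its original state, but that shift is already in the controls. To explain 30% versus 15%, it would have to act differently in treated wells, and light acting through titanium dioxide is part of the treatment.

During the 75 minutes, there is little time for growth, so the difference must mainly arise from what happens to existing DNA. A killed cell that keeps its DNA will still be sequenced, and propidium iodide without photo-crosslinking does not reliably exclude it. Reads fall when DNA is oxidised, or leaks out and is lost, or is extracted less efficiently. They also fall proportionally if other taxa yield more. The observed change needs roughly a 2.4-fold drop in actinobacterial recovery relative to everything else, so it need not mean that half of them died.

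The particles then travel into the extraction, about 5 µg per well, where they could bind DNA through its phosphates. However, once DNA is released, binding should be largely indifferent to taxon, lowering yield more than changing proportions. A 2.4-fold selective bias from carryover alone is less likely than an effect on the exposed cells. Finally, about 600 versus 300 reads is far beyond counting noise.

The student should conclude that nanoparticle treatment under simulated sunlight altered the 16S profile, halving the actinobacterial share of reads, and that illumination alone does not explain it. She should describe this as relative DNA abundance. If she wants to claim selective killing, she would need a taxon-resolved viability measurement, along with a control spiked with particles just before extraction.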